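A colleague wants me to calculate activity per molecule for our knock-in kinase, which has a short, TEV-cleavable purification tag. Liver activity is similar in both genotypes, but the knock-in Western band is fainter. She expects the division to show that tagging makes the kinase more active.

My denominator could be wrong. Even a small tag can smear a band and understate abundance, which would inflate activity per molecule. I will incubate undenatured lysates from both genotypes with and without TEV, confirm complete tag removal, and blot them together with an antibody against the retained kinase. Wild-type signal should be unaffected. Then I will divide the knock-in to wild-type activity ratio by the corresponding loading-normalized signal ratio from the cleaved lanes. If cleavage restores equal signal, these data give us no reason to claim a more active kinase.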